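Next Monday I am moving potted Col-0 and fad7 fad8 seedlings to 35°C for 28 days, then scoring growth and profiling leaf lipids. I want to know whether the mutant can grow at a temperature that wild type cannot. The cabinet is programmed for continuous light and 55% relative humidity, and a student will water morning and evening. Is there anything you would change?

Raise the relative humidity to 80% or more for all 28 days, and verify it beside the plants while the cabinet is hot. At 55%, leaves may dry faster than roots can resupply them, even with two waterings. Col-0 can grow vegetatively up to about 36°C in humid air, so its failure under your current program would not show that 35°C exceeds its limit. Treat 80% as a starting point, since the evidence is thin. If either line stalls, compare humidities at 35°C before attributing that to genotype.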